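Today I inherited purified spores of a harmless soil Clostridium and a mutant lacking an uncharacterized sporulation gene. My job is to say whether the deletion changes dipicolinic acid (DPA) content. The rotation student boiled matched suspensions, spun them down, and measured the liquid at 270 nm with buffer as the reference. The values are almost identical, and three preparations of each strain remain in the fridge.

What would those tubes have read without boiling? A mutant with hardly any DPA can still give strong absorbance from other compounds, and buffer cannot correct for that. How often this happens in soil isolates is unknown, so I need to look. For each preparation, I'll boil one aliquot for an hour, hold its twin at 37°C, and subtract the twin's supernatant A270. A high starting value that barely rises would suggest background or leaked DPA. Terbium fluorescence on both supernatants will distinguish them. Until then, I'm recording DPA content as unresolved.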